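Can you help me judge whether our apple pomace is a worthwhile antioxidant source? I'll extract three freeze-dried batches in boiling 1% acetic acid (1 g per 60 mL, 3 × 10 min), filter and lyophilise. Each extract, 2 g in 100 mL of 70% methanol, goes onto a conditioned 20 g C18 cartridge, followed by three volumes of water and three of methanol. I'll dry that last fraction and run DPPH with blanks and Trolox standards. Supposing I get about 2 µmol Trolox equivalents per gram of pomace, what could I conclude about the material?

Two µmol per gram is about 0.5 mg of Trolox, which looks low for apple pomace, so I need to trace what reaches the assay. Boiling dilute acid will miss bound phenolics and may degrade some others, but it should recover much of the soluble pool.

The cartridge worries me more. C18 retains phenolics from water, whereas 70% methanol elutes them. A 20 g bed holds roughly 20–30 mL of liquid, so the 100 mL load flushes it several times with strong eluent. I'd expect most chlorogenic acid, catechins, phloridzin and quercetin glycosides to run straight through, with much of the remainder displaced by the first water wash. The final methanol fraction would hold leftovers and hydrophobic material, plausibly understating activity severalfold. Blanks and Trolox standards wouldn't reveal that.

So I couldn't conclude that your pomace is a poor source, because the figure probably describes what remained after most antioxidants were discarded. I'd load in acidified water, with no more than about 5% methanol, then run DPPH on the crude extract, flow-through, wash and eluate, all expressed per gram of dry pomace. I'd judge the material by the crude value and use the others to check recovery.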